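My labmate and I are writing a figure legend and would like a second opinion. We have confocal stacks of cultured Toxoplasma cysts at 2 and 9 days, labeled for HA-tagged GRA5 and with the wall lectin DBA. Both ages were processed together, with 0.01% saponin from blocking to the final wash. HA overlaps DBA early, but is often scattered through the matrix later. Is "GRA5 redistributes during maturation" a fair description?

**Accepted answer:** That legend could credit the parasite with something your washes did. Older cysts lose peripheral GRA5 much more readily during prolonged saponin exposure, so processing both ages together does not make them comparable.

Repeat both ages with three fixed coverslips each. The decisive one gets a single 10-minute treatment with 0.01% saponin, followed by entirely detergent-free blocking, labeling and washing. Expect no DBA outline on it in cysts aged 1 to 3 days, and identify cysts by transmitted light plus a bradyzoite marker. Process the second as before, which will show your day-2 wall. Keep the third in 0.2% Triton X-100 to see what extraction looks like.

Report the proportion of imaged cysts with an HA rim in each group. Where DBA shows, mask the widest plane, measure concentric one-pixel layers, subtract background, and scale each channel to its maximum. HA peaking at or just outside DBA suggests wall or membrane, which confocal imaging cannot cleanly distinguish.

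If day-9 rims survive the brief treatment but vanish under your original one, drop "redistributes." Tags and strains may behave differently, so let your own coverslips decide.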